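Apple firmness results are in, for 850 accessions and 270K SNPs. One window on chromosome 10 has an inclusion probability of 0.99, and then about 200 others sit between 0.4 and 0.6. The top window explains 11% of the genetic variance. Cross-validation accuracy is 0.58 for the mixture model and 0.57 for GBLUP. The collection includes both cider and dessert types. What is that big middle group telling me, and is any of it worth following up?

That middle group most likely reflects your prior, with the data saying little about those windows individually. The near tie with GBLUP fits one sizeable locus on a polygenic background, but you can't conclude that half of the 200 are real.

I'd check three things, in this order.

1. Work out the prior probability per window. If any included SNP counts, 400 SNPs at an inclusion probability of 0.002 gives 0.55 before seeing any data. Plot window probability against SNP count, or compare it with the overall inclusion rate if your model selects whole windows. Then rerun with a fivefold lower prior. Windows that fall in step with it have little support.

2. Account for cider versus dessert ancestry. If the types differ in firmness, many windows can weakly tag that difference. Add type and three to five genomic principal components, plus harvest date if available, and see what survives. Check accuracy within each type too, because group differences may be inflating the 0.58.

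3. Look for neighbors sharing one signal. Two adjacent windows can each sit at 0.5 because the sampler alternates between them. Merge them and calculate their joint inclusion probability and variance from the saved samples, comparing against the prior for the wider region.

Follow up a middle window only if it survives the stricter prior and structure correction and explains around 1% or more of the genetic variance. If none does, leave them all in the prediction model and skip the candidate gene search.

Your effort is best spent on chromosome 10. Check the window's position against MdPG1, the polygalacturonase gene there with a well-established role in apple softening. Then fit your lead SNP as a fixed effect to see whether a second signal remains, and confirm that its effect holds in both cider and dessert types.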